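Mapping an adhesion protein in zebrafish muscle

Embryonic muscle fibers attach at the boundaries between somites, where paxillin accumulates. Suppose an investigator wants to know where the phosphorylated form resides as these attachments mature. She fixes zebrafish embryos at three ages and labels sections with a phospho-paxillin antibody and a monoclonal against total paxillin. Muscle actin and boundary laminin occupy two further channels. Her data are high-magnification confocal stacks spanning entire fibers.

The usual first move is to threshold total paxillin and measure phospho-signal inside the resulting mask. This is safe only if the total antibody recognizes the modified protein in fixed tissue. Vinculin shows how that can fail. In developing mouse heart, its pY822 form occupies cytoplasmic puncta left unlabeled by the total monoclonals V9131 and V4505, possibly because of altered conformation. A mask there excludes most of the genuine signal. Whether zebrafish paxillin behaves similarly must be tested.

Begin by defining fibers with actin and attachments with laminin. In single optical planes, measure background-subtracted phospho-intensity throughout each fiber, taking thresholds from negative controls. Express localization as mean attachment intensity divided by mean cytoplasmic intensity.

Next, establish specificity by removing the epitope. Tissue expressing only a non-phosphorylatable mutant is the strongest control, while phosphatase treatment and a second phospho-antibody are weaker substitutes.

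Only then compare the two paxillin channels. If validated signal lacks total staining, the antibodies are reporting different pools, and their pixelwise ratio cannot represent the fraction phosphorylated.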